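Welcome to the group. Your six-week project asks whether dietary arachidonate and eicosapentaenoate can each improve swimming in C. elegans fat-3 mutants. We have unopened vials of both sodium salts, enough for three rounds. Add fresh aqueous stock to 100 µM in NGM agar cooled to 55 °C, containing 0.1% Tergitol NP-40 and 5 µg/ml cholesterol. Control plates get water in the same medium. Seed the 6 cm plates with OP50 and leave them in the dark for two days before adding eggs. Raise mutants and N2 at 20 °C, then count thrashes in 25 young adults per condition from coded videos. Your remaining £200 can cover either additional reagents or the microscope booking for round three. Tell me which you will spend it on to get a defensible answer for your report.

The reagent I'd be most tempted by is an antioxidant, since both fatty acids oxidize readily. Long exposure to warmth and air would degrade them, while too little time on the plate would limit uptake into the bacteria the worms eat. Unopened vials, fresh stocks, addition at 55 °C and two days in the dark are a normal compromise, and an antioxidant would add a variable that could itself affect the worms.

Would more fatty acid help? Too little would fail to replenish the mutants, and much more risks oxidative toxicity, but 100 µM is within the usual supplementation range. Similarly, 0.1% Tergitol is a typical level for dispersing the lipid without harming worms, and your controls contain it too. With aqueous stocks, water is the right vehicle, so there is no missing control to buy.

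Then I wonder whether these are the right compounds. The fat-3 block is at the Δ6 desaturase, and both lie downstream, so neither needs the missing enzyme. Worms can convert arachidonate to eicosapentaenoate through FAT-1, which would matter if I claimed that each acts directly. Your question is whether feeding each improves swimming, and conversion doesn't undermine that. Lipid analysis could help explain a negative result, but isn't needed to show an improvement.

That leaves replication. Coded videos protect the scoring and N2 shows whether any benefit is specific to the mutant, but 25 worms in one round share a batch of plates and a recording day. Going from two independent rounds to three gives a much better idea of whether an effect holds across batches, and we already have the material and the time.

I'll spend the £200 on the microscope booking for round three, and I'm confident that is the better use. Because fat-3 mutants grow slowly and supplements may speed them up, I'll match the young adults by developmental stage rather than by hours since plating.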